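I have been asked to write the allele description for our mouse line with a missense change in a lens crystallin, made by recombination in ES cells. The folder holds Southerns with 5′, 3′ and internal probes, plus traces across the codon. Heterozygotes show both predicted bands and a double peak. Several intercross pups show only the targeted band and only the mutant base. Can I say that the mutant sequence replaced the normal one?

What could make that claim wrong? Targeting can leave a normal copy beside the mutant one in a tandem duplication larger than the probed fragments. That goes unnoticed when all the data come from heterozygotes, whose other chromosome supplies normal sequence anyway. But I also have pups with no normal band or base. A retained copy would have travelled with the targeted chromosome and shown up in them, so it is excluded. I need no dosage assay or further cross. I will describe the allele as a replacement and cite those homozygotes.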